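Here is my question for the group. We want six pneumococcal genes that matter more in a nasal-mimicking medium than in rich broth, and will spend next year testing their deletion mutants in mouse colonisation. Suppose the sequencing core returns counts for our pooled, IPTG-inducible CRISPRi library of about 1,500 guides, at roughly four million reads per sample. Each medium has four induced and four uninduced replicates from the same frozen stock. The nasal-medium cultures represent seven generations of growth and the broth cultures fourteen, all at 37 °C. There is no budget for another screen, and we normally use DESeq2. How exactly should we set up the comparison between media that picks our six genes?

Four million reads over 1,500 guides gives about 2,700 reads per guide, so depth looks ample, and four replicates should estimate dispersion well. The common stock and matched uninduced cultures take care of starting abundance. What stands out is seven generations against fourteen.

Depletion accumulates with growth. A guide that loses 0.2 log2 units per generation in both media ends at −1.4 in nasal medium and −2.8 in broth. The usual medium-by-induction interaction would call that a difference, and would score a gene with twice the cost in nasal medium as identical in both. Those figures assume steady depletion, though, and nothing here establishes it. Slow protein dilution would make broth losses more than double, while a surviving unrepressed subpopulation would make them less than double. The ratio could therefore vary with the severity of the knockdown, and any fixed divisor risks putting artefacts at the top of our list. The actual shape cannot be worked out beforehand, so I would let the 1,500 guides define it.

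I would convert to counts per million and average each medium's uninduced samples as a baseline for every well-covered guide. In each induced sample, a strain's doublings are the culture's generations plus log2 of its abundance over baseline, with a 0.5 pseudocount. I would align all eight induced columns by cyclic LOESS in limma, convert back to counts, restore the original read totals and round.

DESeq2 then tests medium by induction, with induction coded as yes or no because the alignment absorbs the duration difference. Our six are the significant genes with the greatest extra depletion in nasal medium.

I would check that interactions centre on zero at every depletion level, and discard floor-limited guides. I am reasonably confident, provided most genes matter similarly in both media.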